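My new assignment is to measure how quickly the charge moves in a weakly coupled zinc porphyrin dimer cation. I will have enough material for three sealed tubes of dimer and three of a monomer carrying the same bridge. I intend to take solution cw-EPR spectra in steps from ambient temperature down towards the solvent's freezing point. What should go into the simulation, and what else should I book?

I should book ¹H ENDOR on frozen dimer and monomer. Nitrogen alone can give poor exchange fits, however convincing the ambient spectrum looks with halved couplings and monomer widths. If the fault lies in ignoring how hopping modulates the protons, I need to exchange them. If it lies only in their missing static broadening, including them supplies that too.

ENDOR won't hand me separate couplings, so I must simulate it. I'll start from DFT, preserve the spin pattern inside each fragment, compute distributed point-dipole tensors, and adjust the porphyrin's spin fraction to correct DFT's excess on the bridge. Each site then gets four nitrogens and the five largest isotropic proton couplings.

For the residual width, I can run that model on the monomer at 10⁻¹⁰ MHz at every temperature, leaving only the rate free for the dimer. Closer agreement won't by itself mean truer rates.

I also need near-infrared spectra to check localization, and a comparably sized delocalized dimer to reveal slow tumbling. I'll stay at about 225 K or above, and stop sooner if that control broadens.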